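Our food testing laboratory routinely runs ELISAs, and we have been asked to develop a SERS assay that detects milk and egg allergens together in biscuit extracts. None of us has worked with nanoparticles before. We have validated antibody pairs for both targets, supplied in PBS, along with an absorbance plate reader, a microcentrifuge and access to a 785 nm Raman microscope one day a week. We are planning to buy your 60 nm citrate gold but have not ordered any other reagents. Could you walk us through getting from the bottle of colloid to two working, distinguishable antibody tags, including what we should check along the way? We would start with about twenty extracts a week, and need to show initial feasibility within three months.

I'd give each antibody its own Raman reporter, attach it through a PEG linker, and use the tags in your existing sandwich format. Three months is realistic.

Order 4-mercaptobenzonitrile (read near 2225 cm⁻¹), DTNB (near 1335 cm⁻¹), OPSS-PEG-NHS linker, 5 kDa mPEG-thiol, borate, Tween 20, desalting columns and low-binding tubes. Block with fish gelatin, since casein and milk contaminants in BSA can spoil a milk assay. Antibodies must be free of carrier protein, Tris and glycine.

If you substitute a reporter, keep an electron-withdrawing para group, such as 4-nitrothiophenol in place of DTNB. These groups help preserve the negative charge that keeps citrate gold dispersed. Donors (amino, hydroxy, methoxy) can aggregate it, though this may matter less once antibody and PEG are attached.

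Make each tag separately, using these starting conditions:

- Desalt the detection antibody into 50 mM borate, pH 8.5. React with a tenfold molar excess of freshly dissolved linker for two hours, then desalt into 2 mM borate, because salt aggregates bare gold.
- To 1 mL of gold at about OD 1, add 40 µL of 50 mM borate and 5 µg of linked antibody. Mix for an hour. Later, compare 2, 5 and 10 µg.
- Add 10 µL of 100 µM reporter in ethanol and leave for 30 minutes, increasing the dose if the signal is weak.
- Add mPEG-thiol to 1 µM for 20 minutes, then gelatin to 0.1%.
- Wash three times at about 2,500 g for ten minutes, resuspending in dilute borate with 0.1% gelatin and 0.05% Tween. Refrigerate, and never freeze.

Check absorbance after each step. A shift of a few nanometres from about 535 nm is normal, whereas a blue colour or long-wavelength shoulder means aggregation, usually from excess salt or reporter. Finished tags should stay red in PBS and give a red spot on nitrocellulose dotted with anti-species antibody.

Spend month one on tags, confirming distinct spectra at 785 nm. In month two, run each sandwich separately, averaging several positions per well. If the signal is weak or polystyrene interferes, capture on magnetic beads and read the pellet. In month three, combine the tags, test milk alone and egg alone for cross-talk, and compare blank and spiked biscuit extracts with your ELISAs. Include baked-in allergen, because baking reduces recovery.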